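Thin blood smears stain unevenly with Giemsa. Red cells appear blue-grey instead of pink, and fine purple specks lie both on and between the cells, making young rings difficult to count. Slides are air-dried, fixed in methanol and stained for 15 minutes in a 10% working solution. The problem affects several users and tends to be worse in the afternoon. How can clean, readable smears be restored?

The likeliest cause is a shared working solution that is made in the morning and used all day. Diluted Giemsa precipitates on standing, which explains the specks and the afternoon decline. Blue-grey red cells also suggest that the diluent is too alkaline, so make fresh stain in pH 7.2 buffer first.

1. Replace ageing working solution. Dilute to 10% just before staining, use it within 15 minutes, and discard the rest. Allow about 3 ml per slide, and never top up an old jar.
2. Check the diluent. Use phosphate-buffered water measured at pH 7.2, since tap and unbuffered water vary. If cells remain blue, shorten staining to 10 minutes or try pH 6.8, which gives pinker cells and is fine for counting, though poorer for stippling.
3. Rinse without depositing scum. Flood the stain off with buffered water while the slide lies flat, because tipping it first drags the surface film onto the smear. Dry slides upright and clean stained jars with methanol.
4. Protect the stock. Moisture and disturbed sediment both cause deposits. Keep it tightly capped, avoid shaking it before use, and filter a small aliquot into a dry bottle so that wet pipettes never enter the main supply.

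To find the cause in one afternoon, make three smears from the same sample. Stain one with the current working solution, one with a fresh dilution in the current diluent, and one with a fresh dilution in new pH 7.2 buffer. If the second is clean, stain age caused the specks. If only the third is pink, the diluent caused the colour. If all three are poor despite careful rinsing, open new stock and fresh absolute methanol, since an open fixing jar also absorbs water through the day.

For an irreplaceable slide, a brief methanol rinse will usually remove the deposit before restaining. When counting, accept only rings with both a red chromatin dot and blue cytoplasm in the cell's focal plane.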